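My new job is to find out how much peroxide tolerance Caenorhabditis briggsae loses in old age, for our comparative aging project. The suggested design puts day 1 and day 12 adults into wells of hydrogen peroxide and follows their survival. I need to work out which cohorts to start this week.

I can't assume day 1 is the high point. In C. elegans, stress resistance can rise first, for as long as ten days in liquid assays with severe peroxide after aging at 25°C on FUdR. Two ages could therefore hide a decline. Results differ between labs, and this is another species, so I'll treat our peak as unknown and find it. I'll stagger cohorts to reach days 1, 3, 5, 8 and 12 together, test peroxide and heat in parallel, and calculate each loss from that assay's most resistant age.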